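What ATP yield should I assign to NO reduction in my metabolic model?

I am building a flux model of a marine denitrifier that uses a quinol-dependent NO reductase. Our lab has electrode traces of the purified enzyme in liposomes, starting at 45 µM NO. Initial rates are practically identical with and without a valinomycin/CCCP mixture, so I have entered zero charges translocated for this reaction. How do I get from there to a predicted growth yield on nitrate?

First have someone test each ionophore, and the mixture, against solvent on the detergent-solubilised enzyme, because your zero depends on it. No gradient forms in detergent, so any slowing at the working doses is direct inhibition. Valinomycin can inhibit enough to cancel a moderate stimulation in liposomes, although this is not established for every homologue.

Then repeat the vesicle assay on fresh samples with only a protonophore that passed, such as 10 µM CCCP. Follow separate treated and untreated traces to completion, and divide the treated slope by the untreated slope at a shared NO concentration around 5–10 µM. Your initial slopes come from a range where NO itself can preferentially inhibit uncoupled turnover.

A ratio near 2 argues against zero, provided it holds with another donor and a non-electrogenic reductase shows no stimulation. It is not a charge stoichiometry, so do not enter it as one. A ratio near 1 is compatible with zero, but needs confirming by a direct potential measurement. Meanwhile, run the model with both electroneutral and electrogenic reactions, and report both yields.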